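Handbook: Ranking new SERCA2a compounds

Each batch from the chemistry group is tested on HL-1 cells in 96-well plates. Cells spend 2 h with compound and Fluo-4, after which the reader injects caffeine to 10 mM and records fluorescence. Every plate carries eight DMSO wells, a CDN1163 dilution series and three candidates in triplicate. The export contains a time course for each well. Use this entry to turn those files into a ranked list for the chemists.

1. Check that traces have 10 s of baseline, readings at least every 2 s, and two to three minutes after injection. CDN1163 wells recover slowly.
2. Calculate ΔF = peak − baseline, and report 100 × ΔF / mean DMSO ΔF from that plate. Do not set CDN1163 to 100%. Besides raising the peak, it stretches half-decay from a few seconds toward a minute as dose rises. Slow clearance inflates area and may inflate the peak, making cleaner compounds look weak.
3. In every well, time the fall from the peak to baseline + ΔF/2. Caffeine holds RyR2 open, so this mainly reflects Na⁺/Ca²⁺ exchange (NCX), and SERCA activation alone should barely change it.
4. Flag doses exceeding twice the DMSO half-decay as confounded. This cutoff is unvalidated, so adjust it to replicate scatter.
5. Use CDN1163's rising amplitude only to confirm that the plate responds. Check its slowing locally, because the evidence is narrow and NCX inhibition is unproven.
6. Rank unflagged doses by maximal amplitude and EC₅₀, which requires a plateau. List bell-shaped curves separately.
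7. Confirm hits by microsomal ATPase assay, since store loading is an indirect readout.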